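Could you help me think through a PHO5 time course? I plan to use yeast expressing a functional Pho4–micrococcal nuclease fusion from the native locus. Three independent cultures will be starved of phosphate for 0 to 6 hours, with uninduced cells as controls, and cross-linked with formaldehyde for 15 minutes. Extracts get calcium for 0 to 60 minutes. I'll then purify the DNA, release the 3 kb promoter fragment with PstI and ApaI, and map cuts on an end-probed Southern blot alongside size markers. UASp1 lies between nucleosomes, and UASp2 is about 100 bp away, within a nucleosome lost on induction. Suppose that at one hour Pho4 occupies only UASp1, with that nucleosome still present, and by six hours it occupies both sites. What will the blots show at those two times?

The signal begins with Pho4 fixed to DNA. Calcium activates its nuclease, which cuts exposed DNA nearby, and each band measures the distance from the probed end to the nearest cut.

Fusion protein that is free or cross-linked nonspecifically could cut elsewhere, but it is diluted or scattered across the genome. It should give weak background at long digestion times, with little reason to favour a protected UASp2. Nuclease tethered at UASp1 could also reach towards UASp2. However, cutting is concentrated within a few tens of base pairs, and at one hour UASp2 is both about 100 bp away and wrapped in a nucleosome. A comparable false band is therefore unlikely.

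After purification and restriction, molecules cut at both sites reveal only the cut nearer the probe. Long digestion thus understates the farther site, so short calcium incubations give the fairest comparison. A suitable gel will resolve the 100 bp difference.

At one hour, the blot should show the 3 kb parent and a band or tight cluster at UASp1, with little or nothing at UASp2. At six hours, it should show cuts at both sites, roughly 100 bp apart. Uninduced and zero-calcium samples should show mainly intact fragment.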